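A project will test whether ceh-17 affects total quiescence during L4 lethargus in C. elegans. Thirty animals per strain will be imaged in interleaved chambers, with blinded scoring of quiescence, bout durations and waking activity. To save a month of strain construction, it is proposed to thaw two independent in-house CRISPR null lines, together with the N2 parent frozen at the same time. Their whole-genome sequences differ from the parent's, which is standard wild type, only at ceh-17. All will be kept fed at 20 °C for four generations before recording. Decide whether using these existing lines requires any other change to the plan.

A worm coming out of the freezer has been starved as a young larva, frozen and thawed, and that history could affect its own sleep and perhaps its offspring's. The recorded animals, however, are four well-fed generations removed from it. Some inherited effects of starvation can last a few generations, but the N2 parent goes through the same recovery, so any remnant is unlikely to masquerade as a genotype effect. Because the parent was frozen alongside the mutants, it has also had no extra time on the bench in which to drift.

What the worm carries from its editing could matter more. An off-target cut or a background variant affecting arousal would be the usual reason to rebuild or outcross a line. Here the genomes differ from a standard wild-type parent only at ceh-17. Sequencing can miss some changes, but the same hidden lesion is unlikely to have arisen in two independent lines. Another month of construction would yield essentially the same animals.

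Next, the L4 is picked, placed in a chamber and left under the camera until it molts. Since ceh-17 is needed for normal development of ALA, the neuron that drives stress-induced sleep, rough loading could briefly quiet wild types more than mutants. Ordinary transfer is a mild stimulus, though, and nothing described supplies the heat or injury that would make that response compete with hours of lethargus. Interleaving spreads differences in light, food and temperature across strains. If the mutant is simply sluggish or restless, its waking activity will show that, while bout durations will help distinguish fragmented sleep from a change in its total. When the recording reaches the scorer, blinding keeps expectations out of borderline calls.

At no point between thaw and scoring does using the existing stocks introduce a difference that the design leaves uncovered. Thaw the two lines and their parent, and run the plan unchanged.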